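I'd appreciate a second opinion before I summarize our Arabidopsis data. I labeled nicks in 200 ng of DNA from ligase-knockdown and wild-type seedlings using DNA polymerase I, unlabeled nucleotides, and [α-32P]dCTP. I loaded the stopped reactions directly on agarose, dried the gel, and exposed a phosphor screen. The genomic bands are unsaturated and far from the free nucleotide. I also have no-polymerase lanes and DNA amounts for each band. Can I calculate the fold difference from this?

A quick ratio would understate the difference if the bands included fluorescent impurities from a dye-dUTP stock. That happens with CF680R-dUTP and some Atto680-dUTP batches, whose reactions need a P30 spin column before loading. Your label, however, is radioactive phosphorus, and you added no fluorescent nucleotide, so that source of error is absent.

Go ahead with the gel you have. Integrate each genomic band, subtract its no-polymerase value, and divide by its DNA amount. Report knockdown over wild type as relative labeling, with the variation among your biological replicates.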